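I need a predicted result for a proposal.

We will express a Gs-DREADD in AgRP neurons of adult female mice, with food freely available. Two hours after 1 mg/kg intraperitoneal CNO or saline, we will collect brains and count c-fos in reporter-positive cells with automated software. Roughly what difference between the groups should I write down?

Your measure lies beyond the signalling you care about, and cells can perform one response without performing another. T cells, for example, may kill tumour cells without measurably dividing, so division assays overlook them. Treating c-fos as proof of Gs activity risks the same undercount, and you might scrap a sound experiment.

Write down approximately zero. The evidence is limited and the reason unknown, but at this dose and time Gs activation can raise phosphorylated CREB (pCREB) without detectably inducing c-fos, a pattern you should confirm in females by piloting both stains. It can also drive feeding for days. Gq shows the opposite marker pattern, so borrowing its c-fos figures could put you out by tens of percentage points. Make the pCREB-positive percentage of reporter cells your primary endpoint, power on a pilot of that measure, and never exclude mice for lacking c-fos.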